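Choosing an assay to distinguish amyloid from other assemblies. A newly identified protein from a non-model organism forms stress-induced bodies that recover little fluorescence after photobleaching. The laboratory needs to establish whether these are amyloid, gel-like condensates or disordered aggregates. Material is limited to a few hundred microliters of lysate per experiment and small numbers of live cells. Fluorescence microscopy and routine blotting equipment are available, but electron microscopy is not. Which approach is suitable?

The best fit is semi-denaturing agarose electrophoresis (SDD-AGE) paired with amyloid dye staining, since all three states can show poor photobleaching recovery. Treat paired 20 µL lysate aliquots with 2% SDS for about seven minutes, one at room temperature and one boiled, then run and immunoblot alongside unstressed lysate and a known heat-sensitive amyloid. Stain cells with thioflavin T, checking for bleed-through from the tag.

- Amyloid typically gives an SDS-resistant smear and dye-positive bodies. Count a smear in either aliquot, since some amyloids partly survive boiling and may enter the gel only afterward.
- Gel-like condensates usually run as monomer, stain weakly and often disperse in lysate with dilution, 0.5 M salt or RNase.
- Disordered aggregates generally survive salt and dilution but dissolve in SDS.

Dispersal tests need only a few microliters under the microscope. Separating the last two classes remains tentative, and proving amyloid structure would require fiber diffraction or similar work on recombinant protein.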